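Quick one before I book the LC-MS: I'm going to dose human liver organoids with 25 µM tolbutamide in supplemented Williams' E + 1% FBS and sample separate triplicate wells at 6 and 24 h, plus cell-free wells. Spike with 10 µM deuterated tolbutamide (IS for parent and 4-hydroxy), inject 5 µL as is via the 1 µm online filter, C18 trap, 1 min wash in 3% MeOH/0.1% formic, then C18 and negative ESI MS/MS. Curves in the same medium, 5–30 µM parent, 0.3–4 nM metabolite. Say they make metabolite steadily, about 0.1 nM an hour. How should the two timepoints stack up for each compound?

At 0.1 nM per hour, 4-hydroxytolbutamide reaches about 0.6 nM at 6 hours and 2.4 nM at 24 hours, both within its curve. The latter consumes only about 0.01% of the 25 µM parent, so substrate depletion cannot slow formation.

Trap overload or breakthrough could distort the comparison, but each injection carries only about 35 ng of parent, 14 ng of internal standard and roughly 2 µg of serum protein. These are modest loads for an ordinary trap, and the acidic, weak wash should retain both analytes. The internal standard will not track the metabolite perfectly, but curves in the same medium account for consistent differences in recovery and ionisation.

Background matters more at this scale, since a hydroxy impurity of just 0.001% in the dose would contribute 0.25 nM and flatten the apparent rise. The cell-free wells would reveal this and allow subtraction. The early sample contains roughly 1 pg of metabolite per injection, which is measurable provided the 0.3 nM standard performs adequately.

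The metabolite should therefore rise about fourfold, from 0.6 to 2.4 nM above any background. Parent should read about 25 µM at both times, indistinguishable from the cell-free wells, because its loss is far below assay precision.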